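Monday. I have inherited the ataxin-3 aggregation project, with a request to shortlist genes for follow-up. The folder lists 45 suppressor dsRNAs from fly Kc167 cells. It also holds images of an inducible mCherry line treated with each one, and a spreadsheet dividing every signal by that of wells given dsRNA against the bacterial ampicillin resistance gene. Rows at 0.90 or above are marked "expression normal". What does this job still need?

I should compare the AmpR dsRNA with untreated cells and an unrelated control before trusting any row. Everything in the sheet is divided by that one reagent. If it happens to silence a fly gene needed for mCherry expression, a hit that does equal damage scores a reassuring 1.00.

How bad could that be? With the control at fraction c of neutral and a tolerance t, I would accept losses up to 1 − c(1 − t). Supposing c were 0.7, "normal" would stretch to a 37% loss. More replicates would never expose that. I have only thin evidence that such controls misbehave, so I need my own value of c.

Today I will search both AmpR strands for 19-nucleotide matches to fly transcripts and choose a second control with none. I will also check the plate maps for induced wells that received no dsRNA.

The comparison plate gets most of my effort. It needs untreated cells and both controls at equal doses, all induced alike and repeated in independent experiments. I want ratios to untreated with confidence intervals, using brightness per cell as well as the positive fraction, which can miss partial losses.

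Agreement well inside my tolerance means the ratios stand. An equal fall with both controls points to dsRNA treatment generally, so I would keep a dose-matched baseline. A fall with AmpR alone means replacing it and provisionally multiplying the column by c. I would then rerun retained hits against a validated control in the mCherry and ataxin-3 lines, because both readouts could be distorted.

For the shortlist, I will require confirmation with non-overlapping dsRNAs and the same verdict against either clean control, then rank by residual expression change. An inducer titration will show what drop alone reduces aggregates, and my tolerance must sit below it. Meanwhile, I am relabeling those rows "similar to AmpR dsRNA, neutrality untested".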